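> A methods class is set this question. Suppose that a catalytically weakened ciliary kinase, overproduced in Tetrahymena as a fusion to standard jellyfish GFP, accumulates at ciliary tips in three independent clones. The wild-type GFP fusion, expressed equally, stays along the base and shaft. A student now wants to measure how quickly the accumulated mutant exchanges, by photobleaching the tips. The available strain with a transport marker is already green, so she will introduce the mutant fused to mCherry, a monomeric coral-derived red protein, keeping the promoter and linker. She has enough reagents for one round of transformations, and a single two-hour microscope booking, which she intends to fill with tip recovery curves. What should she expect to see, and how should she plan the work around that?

The natural expectation is red tips, because a weakened kinase might ride outward on the transport trains and fail to trigger its own release. But that treats the mutation as sufficient, and every observation so far has had GFP attached. Could the tag be doing part of the work?

Three independent clones make a transformation accident unlikely, and equal expression of the wild type argues against abundance alone. The wild-type fusion also shows that GFP is not enough by itself. What it cannot show is that the mutant would accumulate without GFP.

I know that standard jellyfish GFP dimerises weakly, whereas mCherry hardly does. That often makes no difference, but here the protein is overproduced and delivered into a tiny compartment. Suppose the weakened kinase lingers a little at the tip. Its local concentration rises, the GFPs pair, and the paired kinases hold on through two binding sites, which raises the concentration further. The active kinase would leave before this got started. That explains all the observations, and keeping the promoter and linker would do nothing to preserve it.

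So which account is stronger? Kinase activity could certainly govern release unaided, and then the red fusion would behave just like the green. But these are the very conditions in which weak pairing matters, and she is removing it. I lean, without being sure, towards the mCherry mutant lying along the base and shaft, with much weaker tip accumulation or none. That could leave her two hours with nothing to bleach.

I would make the transformation, then inspect several red clones on an ordinary fluorescence microscope before the booking, confirming that they express well. I would also have the existing GFP mutant clones growing, since a recovery curve does not need the transport marker. If the red tips are bright, she bleaches them as intended. If they are not, she spends the session documenting that difference and bleaching the green tips, reporting those rates as belonging to the GFP fusion, whose retention may depend on its tag.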